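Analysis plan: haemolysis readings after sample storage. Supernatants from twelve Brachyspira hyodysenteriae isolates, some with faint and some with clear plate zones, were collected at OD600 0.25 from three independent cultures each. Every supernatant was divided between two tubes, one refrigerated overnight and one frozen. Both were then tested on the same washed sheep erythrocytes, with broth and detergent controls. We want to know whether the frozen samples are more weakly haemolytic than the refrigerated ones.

Compare each frozen tube directly with its refrigerated partner. Calculate percentage lysis as 100 × (sample − broth)/(detergent − broth), average the paired differences within each isolate, and report the mean across isolates with its confidence interval.

A second, denser harvest matters when isolates are being classed as weak, since some reach strong activity only later in growth. Here both tubes come from one supernatant, so strain and culture density are identical within each pair and cannot explain a difference. The existing harvest answers the storage question for these samples.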